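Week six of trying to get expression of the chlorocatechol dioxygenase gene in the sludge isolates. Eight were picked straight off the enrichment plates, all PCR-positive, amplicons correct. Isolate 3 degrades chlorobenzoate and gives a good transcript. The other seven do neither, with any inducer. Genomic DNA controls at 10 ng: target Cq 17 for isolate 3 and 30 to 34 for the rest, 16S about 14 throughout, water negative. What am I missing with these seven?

The seven almost certainly don't carry the gene. With equal 16S signals, a gap of 13 to 17 cycles means roughly 10,000 to 100,000 times less target than in isolate 3, far below one copy per cell. Endpoint PCR will still turn that trace into a correct amplicon.

Since they came straight off enrichment plates, my best bet is that they are non-degraders carrying a few degrader cells or some residual DNA. Such colonies can live on metabolites from neighbours or on agar impurities. The other candidate is carryover from isolate 3 or its amplicon during extraction, which your water control wouldn't reveal. A divergent gene that primes poorly is much less likely, given that they don't degrade the substrate either.

Stop the induction work and take all eight through three rounds of single-colony streaking on R2A. Extract the seven separately from isolate 3, include an extraction blank, and repeat the qPCR. A real carrier should come up near Cq 17. Traces may disappear or linger through several restreaks, so a signal that stays ten or more cycles late still isn't carriage.

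Meanwhile, inoculate the original stocks into mineral medium with 1 to 2 mM chlorobenzoate and follow substrate loss or chloride release for two to three weeks. If one takes off, it contains a minority degrader worth isolating. Carry on the expression work with isolate 3, and screen future isolates for degradation in liquid first.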